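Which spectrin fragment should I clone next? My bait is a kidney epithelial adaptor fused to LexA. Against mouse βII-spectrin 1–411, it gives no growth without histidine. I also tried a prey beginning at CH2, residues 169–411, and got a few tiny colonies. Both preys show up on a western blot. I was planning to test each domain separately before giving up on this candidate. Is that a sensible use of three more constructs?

Make 185–411 first. It deliberately starts within CH2, just past the first helix. That helix can inhibit binding, and both your preys contain it. An isolated CH2 would contain it too, while separating the domains could split a site spanning the CH2–repeat junction. Removing the helix along with CH1 can make a barely visible interaction strong.

Your 169–411 prey is the matched control, and it also covers partners that need CH2 intact. Spend the second construct on 231–349, a shorter piece across the junction.

Spot equal cell numbers on 0, 1, 2, 5 and 10 mM 3-aminotriazole, with further steps up to 200 mM. Weak and strong pairs can look alike without it. Tolerance ranks the preys but does not measure affinity.

Cutting into a fold can make it sticky, so use the third construct for an equivalently truncated paralogue, and test bait point mutants too. A specific gain would suggest masking, although you would still need separate evidence that the interaction matters in kidney cells.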